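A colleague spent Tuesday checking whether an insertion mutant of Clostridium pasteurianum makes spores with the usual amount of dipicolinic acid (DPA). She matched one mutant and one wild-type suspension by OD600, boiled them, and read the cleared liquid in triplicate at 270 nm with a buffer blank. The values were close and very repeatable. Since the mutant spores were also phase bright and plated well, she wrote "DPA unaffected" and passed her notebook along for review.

The entry should read "DPA unresolved", chiefly because nothing shows that boiling released the absorbing material. Proteins, nucleotides and other compounds contribute at 270 nm, and spores with negligible DPA can give a strong reading without being heated. Triplicate readings simply repeat that bias. Spores lacking DPA can also stay phase bright and form colonies. I recommend repeating the work as follows.

1. Grow about three independent preparations of each strain, since background differs between batches. Count the spores, because losing DPA can change OD600 per spore.

2. Give every preparation its own unboiled control, which is the essential change. Take two 1 ml portions of about 2 × 10^7 spores each, boil one for an hour, hold the other at 37°C for that hour, and pellet both.

3. Report each supernatant's A270 along with boiled minus unboiled. A high starting value with little gain suggests interference, though leaked DPA could look identical.

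4. Confirm with terbium. Mix 10 µl of each supernatant with 115 µl of Tris-buffered saline, with and without 800 µM terbium chloride. Wait 15 minutes, excite at 270 nm and read at 545 nm, subtracting the terbium-free value. A substantial unboiled signal suggests leakage or premature germination.

5. Prepare standards in the same buffer, as phosphate can suppress fluorescence. Within their linear range, DPA per spore = (boiled − unboiled concentration) × extract volume / spore count.

6. Spike an extract with DPA. If it is recovered, believe terbium wherever the assays conflict.

7. Before dismissing a defect, look for wet-heat sensitivity and reduced density. If DPA is absent, sporulate again with 100 µg/ml DPA. Rescue points to faulty synthesis, while failure suggests faulty uptake without proving it.

Her conclusion may yet hold. This background is documented in Clostridium difficile mutants, and its source and prevalence elsewhere are unknown. The paired samples will reveal whether it affects her strain.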